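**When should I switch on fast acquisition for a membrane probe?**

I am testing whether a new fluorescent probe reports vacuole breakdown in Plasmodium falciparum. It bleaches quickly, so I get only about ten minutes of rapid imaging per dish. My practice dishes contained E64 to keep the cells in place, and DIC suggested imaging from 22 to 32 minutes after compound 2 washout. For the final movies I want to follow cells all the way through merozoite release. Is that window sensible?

You could miss most of the events. To see release you must omit E64, and that can bring vacuole breakdown forward as well. The inhibitor slows the steps leading up to host rupture, stretching the wait from washout roughly twofold. Without it, expect most cells to burst within about twenty minutes.

Find the window using DIC alone, which spares your probe. After 4–6 hours in 1 µM compound 2, wash into E64-free medium at 37°C and start a timer. Begin recording at a fixed time within 4.5 minutes and continue to about 30. Mark each vacuole rupture, seen as an abrupt contrast loss with sharper, moving merozoites. Include cells that burst before recording as early events, and count those that never go. Then place your fluorescence window over the ten minutes containing the most events, keeping the same hold duration from then on.

Experience with this delay varies among labs, so avoid rescaling the old window by a fixed factor. Check it in your own hands by running a separate E64 dish alongside the pilot.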